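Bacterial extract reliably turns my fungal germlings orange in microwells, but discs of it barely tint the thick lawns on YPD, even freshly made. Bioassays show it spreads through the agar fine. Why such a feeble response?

My best bet is that the lawn is too dense. Thick mycelium can barely colour where thin growth responds clearly, probably because each cell gets less inducer. Since fresh extract behaves the same way and diffuses well, I'd consider these causes, in order:

- There may be too much fungus for the dose. Even minimal agar supports dense growth, so use buffered salts agar with no added carbon or nitrogen. Let the fungus spread thinly from a plug of minimal medium set into it, and put the discs at the growing edge. Also try three and ten times the load, drying between applications, or fill a well cut in the agar.
- The fungus may only respond while actively growing, and much of a thick lawn has stopped. Seed about 100,000 spores per ml into a thin overlay of 0.7% agar cooled to 45°C, and add the discs as soon as germ tubes appear.
- YPD may suppress the pigment, because abundant glucose and peptone repress many fungal secondary metabolite pathways. If your microwells use another medium, make the plates from that.
- The colour may be hidden by spores and amber medium. Look from underneath against white, and cut a slice beside the disc to check for a thin orange layer.

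The quickest way to separate these is with five plates: the sparse one, plus young and mature lawns, each on YPD and on your microwell medium. Give each plate the three doses and a solvent-only disc, and photograph the undersides daily for three days. Colour on both young lawns points to age or lower biomass, colour only on the microwell medium points to YPD, and colour only at high loads points to dose. If your wells already use YPD, compare it with a minimal agar instead. Colour only on the sparse plate points to density or nutrients. That setup may not suit every fungus, so run one without extract to check that yours spreads and doesn't turn orange from starvation alone.

If all five stay pale, the response may depend on submerged growth. In that case, stay with microwells for assays, and for larger amounts of pigment, treat germlings in liquid culture at the concentration that works in the wells.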